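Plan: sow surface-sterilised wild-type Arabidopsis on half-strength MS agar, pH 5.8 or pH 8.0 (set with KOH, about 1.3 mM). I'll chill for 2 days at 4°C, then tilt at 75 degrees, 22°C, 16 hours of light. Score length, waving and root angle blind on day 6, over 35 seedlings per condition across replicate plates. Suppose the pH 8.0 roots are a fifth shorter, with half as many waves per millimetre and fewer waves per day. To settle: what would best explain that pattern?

The tilted-plate assay normally uses mildly acidic nutrient agar and relies on roots elongating steadily against a surface of comparable composition. The question is whether adjustment to pH 8.0 disturbs those conditions in a way that merely imitates a response to alkalinity.

Potassium from the KOH is one candidate, since salts can affect root growth direction. It could matter in a dilute medium, but half-strength MS already contains about 10 mM potassium. Adding 1.3 mM raises that by roughly 13%, and the osmotic change is only a few milliosmoles at most. Halving wave density would require an implausibly steep response to a nutrient that is already plentiful, whereas the starting proton concentration differs about 160-fold.

Slower growth is another candidate, but the numbers do not fit. If roots oscillated at an unchanged rate while growing a fifth less, waves per millimetre would rise by a quarter. If waves had a fixed spacing, their density would stay the same. Instead, half the density over 0.8 times the length gives about 40% as many waves. A modest germination delay would not explain the wider spacing either.

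The medium also has little buffering, so carbon dioxide and root activity will pull its pH down, while high pH reduces iron and phosphate availability and converts some ammonium to ammonia. Drift would tend to shrink the contrast. The chemical changes are consequences of alkalinity in this medium, so they bear on how the treatment acts, and pH 8.0 should be reported as the starting value.

The best explanation is that alkaline medium suppresses root waving itself, lengthening each wave in both distance and time, while also modestly inhibiting elongation. Neither added potassium nor shorter roots plausibly accounts for the pattern, although it does not establish that roots sense pH directly.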